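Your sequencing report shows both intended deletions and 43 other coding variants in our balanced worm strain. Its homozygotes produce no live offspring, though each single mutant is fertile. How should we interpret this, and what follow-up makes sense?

The result is consistent with synthetic lethality or sterility between the two deletions, but sequencing alone doesn't prove it. Finding 43 other coding variants is unsurprising in a strain with a history of mutagenesis. The main concern is a damaging variant linked to a deletion, because the balancer can shelter it through outcrossing.

I'd follow up in this order:

- Filter the list against both fertile parents and the balancer strain, sequencing them if needed. Prioritise nonsense, frameshift and splice variants in fertility or essential genes within the balanced region. If you submitted balanced animals, these will appear heterozygous. Variants homozygous in a fertile parent cannot explain the phenotype alone, though they could contribute.
- Rebuild the double with independent alleles, or recreate one deletion by CRISPR in the other single mutant. Use a different balancer, preferably over the other locus, or genotype offspring of unbalanced heterozygotes. Some repair doubles can look fully lethal from nT1 stocks yet be partly viable by another route, though this may not apply to your genes. The same phenotype in two independent lines, derived by different routes, is strong evidence for the interaction.
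- Restore either gene, ideally by correcting the locus or adding a single-copy transgene, since arrays are usually silenced in the germline. Restored fertility shows that the deletion is required.

Meanwhile, plate 10 to 20 homozygous L4s individually and check whether they lay no eggs, unfertilised oocytes or dead embryos. Mating with wild-type males tests for a sperm defect or zygotic rescue. I'd only pursue individual background variants if the rebuilt double is fertile.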